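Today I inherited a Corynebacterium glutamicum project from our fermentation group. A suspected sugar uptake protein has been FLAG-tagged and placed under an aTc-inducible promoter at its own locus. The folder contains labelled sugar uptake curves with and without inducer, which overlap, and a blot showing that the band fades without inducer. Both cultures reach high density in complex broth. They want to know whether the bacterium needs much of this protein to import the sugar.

What do overlapping curves actually tell me? They show that removing inducer changes little in this strain. But the induced promoter might be too weak, or FLAG might hinder the protein, leaving both cultures dependent on other uptake routes. Complex broth offers enough alternative food to hide that.

So the first thing I need is the unmodified parent. I will harvest both strains at the same growth phase, each with and without aTc, and measure initial uptake per cell without rescaling either strain to its own control.

I will start with B, the induced strain's rate over the aTc-treated parent's. Then comes W, the uninduced rate over the induced rate. As long as aTc does nothing to the parent, B × W tells me how much normal uptake remains. Each gets a confidence interval.

A low B would mean that I inherited two defective cultures. I would follow up with fresh clones, a FLAG-only strain and an inducer titration. Comparing abundance would need an antibody to the protein itself, since the parent has no FLAG.

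With B and W both near one, the protein could be in excess, redundant or uninvolved, and I would try a deletion next.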